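A marker is known to be exclusive only where someone has looked. In the worm C. elegans, the rab-3 promoter is used to confine gene silencing to neurons, yet it can become active in the aging intestine. A lifespan effect attributed to neurons might therefore arise in the gut.

Likewise, the protein MPP8 is used to locate the silencing complex HUSH on DNA, but it also binds without HUSH. Its signal can climb at sites that the complex is leaving. Each label credits one source with the work of two.

**Exercise**

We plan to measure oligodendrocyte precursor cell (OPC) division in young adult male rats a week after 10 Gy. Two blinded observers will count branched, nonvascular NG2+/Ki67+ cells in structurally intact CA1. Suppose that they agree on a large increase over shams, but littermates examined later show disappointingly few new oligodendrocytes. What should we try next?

**Solution**

Identity rests on one marker in altered tissue, where other cells may share it. As with the gut or independently bound MPP8, there is a second source: microglia. Counting them inflates OPC division and could exaggerate an apparent failure to mature.

Dividing microglia increase about eightfold here, and can be branched and NG2+ without any lesion. Before investigating maturation, restain both groups for Ki67, NG2 and the microglial marker Iba1. Score labeling around each nucleus in 0.5 µm confocal steps, and accept only nonvascular NG2+/Iba1− cells as presumptive OPCs. Expect a real but probably smaller increase, and compare that with oligodendrocyte production.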